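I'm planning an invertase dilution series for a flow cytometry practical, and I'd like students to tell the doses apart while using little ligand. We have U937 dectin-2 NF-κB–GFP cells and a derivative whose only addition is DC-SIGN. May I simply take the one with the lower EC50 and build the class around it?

Choosing the lower EC50 is the usual approach, and its weakness is that it ignores baseline and scatter. That matters when these reporters receive extra FcRγ, which increases sensitivity but sacrifices nearly half their information about dose. Your derivative carries DC-SIGN, which sensitizes this very system to invertase without changing that information, so your rule works.

Titrate both lines, fit sigmoid curves to median GFP and read off the half-maximal concentrations. Expect the DC-SIGN cells to need less ligand. Give the class those cells, with a blank and dilutions centered on their EC50.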